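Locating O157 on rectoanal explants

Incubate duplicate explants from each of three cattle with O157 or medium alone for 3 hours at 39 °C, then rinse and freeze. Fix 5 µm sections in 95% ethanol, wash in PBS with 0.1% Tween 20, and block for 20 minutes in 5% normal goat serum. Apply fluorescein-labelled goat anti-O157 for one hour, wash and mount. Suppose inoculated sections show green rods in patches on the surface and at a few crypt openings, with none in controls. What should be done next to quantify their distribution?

Before counting, I want to be sure these rods are O157. Antibody staining is simplest on clean bacterial smears, whereas this tissue brings mucus, resident flora and cells that can bind fluorescent conjugates. Could the antibody just be sticking? To change my reading, it would have to create rod-shaped objects only in inoculated explants. The controls contain the same tissue and flora and received the same conjugate, yet show none, and the goat serum block further reduces nonspecific binding. Nonspecific sticking to the added bacteria would still mark the inoculum, so I am comfortable with the identification.

I also wonder whether the method holds everything in place. It relies on the antigen surviving fixation and the bacteria staying on the section. The O antigen is a polysaccharide that tolerates ethanol and mild Tween, and the bright rods show that it survived. Loose mucus may wash away with some bacteria, but that matters little when I want the population retained on the epithelium after rinsing. I would simply avoid claiming intimate attachment from position alone.

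I would therefore go ahead and quantify. I would take sections at regular intervals through each explant, perhaps 50 to 100 µm apart, and image the whole mucosal edge at fixed settings, using a nuclear counterstain or an adjacent H&E section to distinguish squamous from columnar epithelium. With the threshold set from the controls, I would count rods per millimetre of intact surface for each epithelium, using fluorescent area where clumps cannot be resolved. I would also record the fraction of surface covered, patch sizes, and the percentage of visible crypt openings that are positive, excluding folds and cut edges. Averaging sections within explants and duplicates within animals then gives three animal-level distributions to report beside their controls.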